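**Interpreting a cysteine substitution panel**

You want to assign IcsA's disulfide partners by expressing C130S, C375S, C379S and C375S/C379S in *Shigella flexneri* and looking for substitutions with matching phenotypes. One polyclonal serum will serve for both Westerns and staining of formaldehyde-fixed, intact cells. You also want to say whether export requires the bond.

Digest intact cells of any unstained mutant with proteinase K (20 µg/mL, 37°C) before linking the bond to export. Blot beside wild type and untreated samples, requiring a protease-sensitive periplasmic protein to survive in both strains.

Serine at 375, 379 or both abolishes staining with at least one polyclonal while leaving export and Western detection intact. Matching dark phenotypes therefore cannot show that export needs the pair.

If the passenger is digested like wild type, confirm by blotting filtered, precipitated supernatant. If it is there, report that export does not require those cysteines.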